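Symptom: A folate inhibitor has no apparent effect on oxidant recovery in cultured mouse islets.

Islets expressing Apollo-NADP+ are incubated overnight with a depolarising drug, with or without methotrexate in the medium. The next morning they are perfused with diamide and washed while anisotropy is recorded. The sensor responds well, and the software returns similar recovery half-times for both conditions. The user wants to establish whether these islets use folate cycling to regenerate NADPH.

Likely cause: Methotrexate was present while the islets adapted. Brief exposure inhibits folate cycling, but long exposure can also inhibit NAD kinase. If stress normally enlarges the NADP+ pool, continuous treatment may prevent that growth, leaving no extra oxidised NADP+ to detect.

Remedy:

1. Keep the entire stress period and add methotrexate or vehicle only for the final hour. Stagger dishes to hold both intervals constant. Shortening the stress may remove the adaptation you want to test.
2. Re-establish doses and timing in a pilot. The zebrafish conditions of eight hours in 20 µM glibenclamide, with 50 µM methotrexate for the last hour, are only a starting point for islets.
3. Run continuous methotrexate and unstressed controls alongside. Include a final hour of UK5099, starting from the zebrafish dose of 200 µM, to show that slowed recovery is detectable. Replicate across islet preparations.
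4. Record five minutes of baseline, five of diamide and ten of washout. Adjust diamide, used at 10 mM in fish, so that oxidation levels off and unstressed islets recover within about five minutes.
5. Fit each phase separately and turn off any constraint that returns the curve to baseline. Calculate the plateau shift as anisotropy at 20 minutes minus anisotropy at five. Take half-time at half of each islet's own recovery.
6. Confirm that the diamide drop has similar depth and speed across groups, since differences may mean uneven delivery. Compare unsubtracted baselines, and check that an unresponsive sensor variant stays flat.

Interpretation: Look for a lower plateau in stressed islets given late methotrexate, with the deficit disappearing under continuous treatment. The half-time may not change, so the software's usual output can miss the effect.

Limits: This evidence rests on drugs, and the NAD kinase explanation is inferred. Seek agreement with a second folate inhibitor, LY345899, and measure NADP pools before claiming the mechanism.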